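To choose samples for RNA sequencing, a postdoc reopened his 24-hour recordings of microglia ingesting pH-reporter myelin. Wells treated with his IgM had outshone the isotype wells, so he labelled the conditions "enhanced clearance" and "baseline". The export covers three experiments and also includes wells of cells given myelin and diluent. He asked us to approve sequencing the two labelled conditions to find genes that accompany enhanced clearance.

Approval should wait, because his "baseline" may be inhibited. Control IgM can reduce myelin uptake, so he could end up sequencing the control's effect. Evidence for this is narrow, but his diluent wells can check it.

He should subtract background, calculate test/diluent, isotype/diluent and test/isotype per experiment, and derive confidence intervals from the log ratios. "Enhanced" requires a test/diluent interval above 1, while test/isotype separately addresses specificity. If both pass, he should sequence all three conditions. If only test/isotype passes, he has no demonstrated enhancement to explain.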